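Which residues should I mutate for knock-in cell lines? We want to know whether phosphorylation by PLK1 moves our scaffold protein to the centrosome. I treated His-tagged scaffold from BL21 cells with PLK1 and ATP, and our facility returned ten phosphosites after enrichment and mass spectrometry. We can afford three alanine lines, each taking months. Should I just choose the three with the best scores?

Best answer: First establish which sites PLK1 made, or you could spend months on an irrelevant residue. A score measures confidence in the identification. Bacterially produced substrates can give equally good hits with no enzyme added, possibly accounting for half your candidates. That experience is not universal, so test your own scaffold.

Send the facility triplicate scaffold-plus-ATP reactions and triplicates that also contain PLK1, all from one batch. Replication matters because these stray sites surface intermittently. Ask for matching digestion, enrichment, acquisition and searching, with blanks between injections and β-casein added before digestion.

Request detection counts for each site and peak areas from all six runs, including those lacking an identification. Divide the areas by the β-casein signal. Shortlist only residues that consistently exceed the controls by more than the variation among replicates.

Before editing cells, compare radiolabelled ATP incorporation into wild-type scaffold and the shortlisted alanine mutants, alongside scaffold-only and PLK1-only reactions. Whether PLK1 uses those residues in cells will still need evidence from cells.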